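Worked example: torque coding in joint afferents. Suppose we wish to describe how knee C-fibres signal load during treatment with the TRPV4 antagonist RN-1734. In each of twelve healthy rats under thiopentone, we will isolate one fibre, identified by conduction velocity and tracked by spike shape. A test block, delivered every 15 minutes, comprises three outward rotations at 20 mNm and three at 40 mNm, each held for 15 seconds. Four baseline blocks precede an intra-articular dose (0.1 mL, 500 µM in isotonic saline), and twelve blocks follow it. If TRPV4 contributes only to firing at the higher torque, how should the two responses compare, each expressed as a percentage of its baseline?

Let's give each fibre two baselines, its mean response at 20 mNm and its mean at 40 mNm, and call each 100%. This removes the difference in absolute firing, so we can compare the fraction lost at each torque.

Could the procedure itself change those percentages? Injecting 0.1 mL distends a rat knee, and three hours of rotations could sensitise or fatigue the ending. To mislead us, these effects would have to produce a sustained loss confined to 40 mNm, or enough sensitisation to cancel one. However, we load a healthy joint for only 90 seconds in every 15 minutes, leaving ample recovery time, and four baseline blocks should reveal appreciable fatigue at either torque. Any disturbance from isotonic fluid should be greatest early and would probably affect both responses, whereas we follow twelve blocks and have the 20 mNm response as an internal comparison. A saline-only group would strengthen attribution of a small decline, but neither effect is likely to overturn the predicted pattern.

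We therefore expect the 20 mNm response to stay near 100% of baseline, while the 40 mNm response falls below 100% as the antagonist reaches the endings. The size of that fall depends on TRPV4's share of the response and the completeness of block. It need not approach zero, and the fibre may still fire more spikes at 40 than at 20 mNm even though its percentage is lower.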